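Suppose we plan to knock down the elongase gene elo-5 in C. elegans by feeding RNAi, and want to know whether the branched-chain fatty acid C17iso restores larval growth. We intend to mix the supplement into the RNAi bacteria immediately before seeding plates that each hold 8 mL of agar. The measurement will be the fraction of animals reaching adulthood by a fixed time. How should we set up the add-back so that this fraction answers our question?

Work backward from a rescued adult. For that animal to appear, the supplement must remain available in the lawn, be eaten, enter the tissues and correct the defect. A break anywhere along that chain gives the same stalled larva. A count of adults therefore reflects delivery as well as biological need.

The form of the supplement can decide the outcome. Mixed into food at 50 µM, methyl arachidonate lowers dauer formation in daf-7;fat-3 worms, whereas free arachidonic acid has no detectable effect. It follows that failure with a free acid cannot, by itself, exclude a lipid.

Other fatty acids can be more active as esters too, and choosing one costs little. For C17iso I'm only making a bet, but I'd reach for its methyl ester first, with 50 µM as my opening try.

The amount follows from the plate size:

Stock volume = target concentration × agar volume ÷ stock concentration.

An 8 mL plate at 50 µM needs 0.4 µmol, or 4 µL of a 100 mM stock. The volume of the bacterial suspension does not enter this calculation.

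Dissolve the ester in ethanol and check that the stock is clear. Add 4 µL to each plate's share of RNAi bacteria, mix, and seed at once. Seed an equal number of plates with the same bacteria plus 4 µL of ethanol. Include empty-vector animals to define normal growth and, if available, a treatment known to rescue the knockdown. Add synchronized larvae, keep all plates at one temperature, and divide adults by total animals at the chosen time.

A rise over vehicle is evidence of rescue. An unchanged fraction leaves every link in question, even when another compound works as a positive control. We should therefore begin with the ester and, if growth stays poor, vary the dose and measure C17iso in washed worms before judging it ineffective.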